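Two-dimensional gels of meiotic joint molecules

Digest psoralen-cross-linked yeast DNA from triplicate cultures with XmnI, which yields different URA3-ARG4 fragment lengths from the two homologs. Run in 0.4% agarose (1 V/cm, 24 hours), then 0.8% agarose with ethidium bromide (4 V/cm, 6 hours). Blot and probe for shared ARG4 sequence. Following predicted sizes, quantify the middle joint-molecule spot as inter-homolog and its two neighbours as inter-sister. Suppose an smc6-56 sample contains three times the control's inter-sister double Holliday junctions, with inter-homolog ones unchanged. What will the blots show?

The spots are identified by size alone, so the assignment depends on the XmnI polymorphism. Sister pairs contain two short or two long fragments, whereas homolog pairs contain one of each and must run between them. To mislead, another species would have to coincide with those predicted positions. Single-end invasions are smaller and multichromatid molecules larger, and the shared probe detects both homologs equally, so the assignment is sound.

The smc6-56 blot will show the same three spots above the linear DNA arc. Normalised to total hybridising signal, the two flanking spots together will be about three times stronger and the middle spot unchanged, cutting the inter-homolog to inter-sister ratio to one-third of the control's.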